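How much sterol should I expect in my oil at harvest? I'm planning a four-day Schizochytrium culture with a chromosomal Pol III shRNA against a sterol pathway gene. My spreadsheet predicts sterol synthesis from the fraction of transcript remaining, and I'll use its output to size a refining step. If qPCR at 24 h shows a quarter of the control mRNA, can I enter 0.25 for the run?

Your qPCR is from day one, while your oil keeps accumulating for three more days. Silencing from integrated hairpins can weaken as Schizochytrium cultures age, so a constant 0.25 could underpredict sterol and leave the refining step undersized.

There is no dependable discount to apply. The evidence seems to come from one hairpin against a reporter, and some native genes remain strongly silenced at 60 h.

Collect RNA from three independent transformants at 24, 60 and 96 h. Normalize to a gene that is stable across growth phases, then divide by a no-shRNA control of the same age. If the fraction stays near 0.25, keep it. If it climbs, enter the late values for the production phase. Until then, run scenarios from no loss to a severe one.

If the climb would put your oil out of specification, try adding fission yeast RNA-dependent RNA polymerase. It can steady reporter silencing, but check your own target, growth and titer with and without it. Size the refining step from late measurements on the line you will actually run.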